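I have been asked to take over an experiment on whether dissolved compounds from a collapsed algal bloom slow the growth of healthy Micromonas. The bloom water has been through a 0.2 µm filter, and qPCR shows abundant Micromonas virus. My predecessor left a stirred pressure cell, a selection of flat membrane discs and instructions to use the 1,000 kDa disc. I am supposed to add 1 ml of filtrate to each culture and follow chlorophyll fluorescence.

What would a declining culture tell me? I could blame dissolved compounds only if the addition carried no infection. On paper the virus is too big for this disc, but the rating is nominal, and a flat sheet has a range of pores just as a fibre does.

I should remember that roughly one OsHV-1 genome in twenty can get past 750 kDa hollow fibres, and that such filtrate can be about as deadly to injected oysters as the feed. My virus also replicates, so even a modest leak could clear a flask. I therefore need to pick the disc by testing its filtrate on living cells.

First I will put about 10 ml through the 1,000, 500 and 300 kDa discs in succession, reducing the retained volume tenfold each time and keeping aliquots throughout. I will top the fractions up to their original volume with virus-free seawater so that I can compare them.

Next comes qPCR. I will record log10(feed concentration/filtrate concentration), but the number I really need is copies per ml times the 1 ml entering each flask. I will also examine SYBR Gold-stained samples on 0.02 µm filters by epifluorescence. Particle numbers near genome numbers would make free DNA a poor explanation, though seawater phages will inflate the count.

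Then comes the test that settles my choice. Susceptible cultures will receive each fraction, the feed or clean seawater. Where cells decline, I will look for rising viral copies. Until then, I will regard any filtrate with a qPCR signal as infectious. Persistent infection means another pass or a tighter disc.

I will begin with 500 kDa as my candidate, although its slender support comes from a different virus and device. I must recheck the winner on undepleted bloom water, and even healthy flasks will not prove complete absence.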